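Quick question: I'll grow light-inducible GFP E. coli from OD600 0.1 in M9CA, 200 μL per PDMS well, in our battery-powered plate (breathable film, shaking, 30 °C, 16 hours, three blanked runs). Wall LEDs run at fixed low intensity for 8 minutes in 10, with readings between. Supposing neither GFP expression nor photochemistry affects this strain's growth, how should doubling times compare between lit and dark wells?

Growth curves from optical density were developed for glass or polystyrene vessels with the light source well away from the culture. They assume that wells share one temperature and that turbidity tracks biomass equally in all of them. Here the LEDs sit in PDMS, a poor heat conductor, so lit wells could run warmer even without any biological response to light.

Near 30 °C, E. coli grows roughly 5 to 10% faster per degree, so a clear difference would need about a degree of sustained warming. A small LED at low intensity dissipates perhaps 1 to 3 mW, reduced by a fifth by the duty cycle. A shaken well loses very roughly 10 to 20 mW per degree to its surroundings. That suggests warming of around 0.1 to 0.2 °C and a growth change of 1 to 2%, within ordinary well-to-well scatter. An LED dissipating tens of milliwatts would matter, but that does not fit the low setting described.

The optical assumption also holds. Readings fall between illumination periods, so LED light does not reach the detector, and GFP absorbs negligibly at 600 nm. PDMS and breathable film do lose water over 16 hours, but the loss should be similar in lit and dark wells and small during the first few hours, when doubling time is measured.

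Doubling times should therefore be essentially the same in lit and dark wells. They should be fitted to blank-subtracted readings over the same early exponential OD range, before oxygen or nutrients become limiting.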